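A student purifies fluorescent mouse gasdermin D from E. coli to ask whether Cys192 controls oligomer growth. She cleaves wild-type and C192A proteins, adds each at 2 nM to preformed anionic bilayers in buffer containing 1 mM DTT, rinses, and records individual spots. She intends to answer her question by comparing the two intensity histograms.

**1. What should she change first, and why?**

She should omit DTT and exchange it out of her protein and caspase stocks. At this protein concentration, 1 mM reductant suppresses stable membrane association, compromising even her wild-type reference. Substituting TCEP or 2-mercaptoethanol will not help. Because laboratories disagree about the effect, she should verify it with a matched DTT sample.

**2. Which measurement comes before the histograms?**

She needs spots per area, corrected for dilution and compared with uncleaved protein. Molecules that fail to insert can rinse away without ever registering as monomers. She can then fit Gaussians at multiples of monomer intensity, accounting for dark tags. Both measurements matter, since C192A can reach normal density yet stall at dimers and trimers.

**3. Does bacterial expression guarantee a free Cys192?**

No, it may already be S-acylated. She should block free thiols with N-ethylmaleimide, open thioesters with hydroxylamine, capture and immunoblot, using C192A and a sample without hydroxylamine as controls. Identifying the fatty acid would take mass spectrometry.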